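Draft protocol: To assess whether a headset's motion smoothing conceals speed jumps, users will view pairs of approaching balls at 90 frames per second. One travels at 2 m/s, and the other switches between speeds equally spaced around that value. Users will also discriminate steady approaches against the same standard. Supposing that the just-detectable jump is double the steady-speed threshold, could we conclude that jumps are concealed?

Comments: The score covers the whole excursion, although the reference sits at its midpoint. Wherever people can respond to distance from a reference, such a score counts their threshold twice.

Here, merely picking the ball that finishes faster would produce your doubling with nothing concealed. Even comparing changes within the intervals predicts a factor of about 1.4. The smoothing would get credit for arithmetic, because the comparable threshold is the difference between intervals.

1. Fit jump trials against (end speed − 2)/2, and steady trials against (test speed − 2)/2. Dividing by starting speed adds inflation.
2. Read both at the same accuracy, reporting the full jump separately.
3. Estimate the rescored ratio within users. If it reliably exceeds 1, repeat with smoothing off before attributing the cost to it.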